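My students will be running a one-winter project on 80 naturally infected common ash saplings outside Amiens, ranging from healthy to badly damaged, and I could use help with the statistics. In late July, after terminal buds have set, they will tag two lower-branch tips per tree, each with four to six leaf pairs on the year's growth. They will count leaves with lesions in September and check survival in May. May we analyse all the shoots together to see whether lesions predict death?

Yes, you may. Shoots need separating when some carry more than 20 leaves, as vigorous collar sprouts on damaged common ash do. Those show less leaf necrosis and much lower mortality by the following growing season, according to a comparison that is both small and unmatched. Four to six pairs means 8 to 12 leaves on a branch tip that has finished extending, so your sample contains none of them.

Have the students score each crown, then count total leaves, leaves with lesions and leaf scars per shoot in September. In May, they should record living or dead, with missing for any shoot girdled below the year's growth.

Use logistic regression, with death as the response and the proportion of leaves with lesions as the predictor. Include crown class, because ordinary shoots die more often on trees with dieback, and a random effect for tree to account for the paired tags. Fit it once to all the living and dead shoots, and report the odds ratio for lesions with its confidence interval.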